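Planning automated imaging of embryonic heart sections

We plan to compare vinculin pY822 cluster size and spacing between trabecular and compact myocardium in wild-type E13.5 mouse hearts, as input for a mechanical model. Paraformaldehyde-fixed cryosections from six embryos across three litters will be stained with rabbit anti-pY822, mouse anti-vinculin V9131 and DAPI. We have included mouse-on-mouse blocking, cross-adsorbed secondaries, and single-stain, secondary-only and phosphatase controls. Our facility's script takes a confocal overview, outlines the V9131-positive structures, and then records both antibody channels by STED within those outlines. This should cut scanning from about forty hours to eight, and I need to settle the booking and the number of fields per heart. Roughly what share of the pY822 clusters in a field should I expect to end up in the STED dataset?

The script will capture a pY822 cluster only where V9131 is bright enough to earn an outline. Phosphorylated vinculin is still vinculin, so it is tempting to expect nearly all of them, but the antibodies recognize different epitopes. Conformation, binding partners and fixation can hide one while leaving the other accessible, and a small, heavily phosphorylated cluster may contain too little vinculin to pass a confocal threshold.

Your blocking and controls deal well with endogenous mouse IgG, bleed-through and phosphate-independent binding. None shows that V9131 finds everything the rabbit antibody finds. Nor would good overlap in the final STED images, since those areas were selected for containing V9131.

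The loss could also be uneven. At E13.5, trabecular myocytes generally have more mature myofibrils than those in the proliferating compact layer, so I would expect their adhesions to be easier to outline. In the crowded compact wall, faint structures may vanish into the background or merge with their neighbours. Dropping small clusters raises both apparent size and apparent spacing, and the outline edges cut off neighbours you need for distance measurements. You could therefore get a convincing regional difference, repeated in all six embryos, from the segmentation alone.

So I can't give you a defensible percentage. It could be most of the clusters or a minority, and you may have a different answer in each layer. I am unsure how large the loss will be, but confident that the masked dataset cannot reveal it, which matters when the distances are going into a mechanical model.

I would book the eight hours and spend them on fewer, complete STED fields, placed systematically within each layer using the overview only for anatomy. Your timings imply about a fifth as many fields, divided equally among hearts and layers. Since the embryo is your replicate and each field should hold many clusters, that is likely to be a reasonable trade. Check the variation between fields after the first heart to see whether you need a second session.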